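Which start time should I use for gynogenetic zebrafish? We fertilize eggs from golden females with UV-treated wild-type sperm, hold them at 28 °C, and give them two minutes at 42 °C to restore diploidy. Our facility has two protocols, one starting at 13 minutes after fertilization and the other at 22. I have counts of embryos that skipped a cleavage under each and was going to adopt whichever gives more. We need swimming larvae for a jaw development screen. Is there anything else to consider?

Best answer: Try 18 minutes. Your counts reflect genome doubling, but say little about whether the embryos withstood the heat. Both protocols block the second centrosome duplication while DNA keeps replicating, yet you can lose about two thirds of the cleanly stalled embryos to death or deformity by the next day.

Tolerance depends on the stage heated, though nobody knows why. At 13 minutes the pronuclei are converging, and at 22 mitosis is starting. Both are sensitive stages. Between them lies a better-tolerated gap of roughly two minutes, when fusion is finishing and prophase has not begun. Your fish may reach it slightly earlier or later, so locate it yourself.

1. Fertilize in vitro for synchrony and keep everything at 28 °C. Use a mesh-bottomed tube for abrupt transfers between baths.
2. Fix unheated embryos every two minutes from 10 to 30 minutes. Stain DNA, α-tubulin and γ-tubulin to see when fusion ends.
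3. Shock siblings at two-minute steps around that time, adding your two current times. Repeat over several clutches. Wider steps can jump right over the gap.
4. At 35–45 and 50–60 minutes, pick embryos one division behind controls. Keep one-cell and two-cell stalls, since either can develop well. Remove any with irregular cleavage or acellular patches.
5. Check morphology at one day and swim bladders at five to seven days.
6. Write down every denominator. Yield per treated embryo is the fraction stalling cleanly, times the fraction of those looking normal, times the fraction of those inflating a bladder.
7. Check that spreads show 50 chromosomes rather than 25, and that larvae lack the father's dark pigmentation.

The swim bladder evidence for 18 minutes is thin, and gains per egg or in adult survival are unproven, so let your own yields settle the choice.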